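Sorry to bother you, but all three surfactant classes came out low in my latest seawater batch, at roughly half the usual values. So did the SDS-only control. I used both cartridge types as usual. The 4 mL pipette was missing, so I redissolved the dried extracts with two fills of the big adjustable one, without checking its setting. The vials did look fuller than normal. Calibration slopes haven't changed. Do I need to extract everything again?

Probably not. Fuller vials and a halved control suggest you simply added too much water. Two fills at about 4 mL would halve everything, and two at 5 mL would give 40%.

Check the pipette's setting if nobody has changed it, and weigh two fills of water. Otherwise, measure what remains in a vial and add back the aliquots you removed. Multiply your blank-corrected results by the actual volume divided by 4 mL. If that brings the SDS control into its usual range, keep the data and note the correction.

Anything below the quantification limit needs the remaining extract dried down, redissolved in a smaller measured volume and reassayed. Only re-extract if the volume really was 4 mL or the corrected control stays low, checking cartridge conditioning and elution first.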